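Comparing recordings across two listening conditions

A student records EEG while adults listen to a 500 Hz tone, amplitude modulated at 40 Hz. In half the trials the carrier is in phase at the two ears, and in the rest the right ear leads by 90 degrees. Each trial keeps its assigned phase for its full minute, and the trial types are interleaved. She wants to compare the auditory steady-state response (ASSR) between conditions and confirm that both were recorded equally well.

A brain response that repeats regularly without being sinusoidal contains harmonics at whole multiples of its repetition rate. This matters when interaural phase switches regularly at envelope minima, because one harmonic of the switching response then lands exactly on the modulation frequency. Near 40 Hz, it may be strong enough to inflate the measured ASSR. Such designs have a safer quality check with modulation near 80 Hz, where the harmonics have faded.

In this student's trials, however, the phase stays fixed for the whole minute. There is no switching response to contribute harmonics, so the ordinary comparison at 40 Hz is appropriate.

1. Discard the first second of each trial to leave out the onset response.
2. Cut the remainder into 4-second epochs aligned to the envelope. Each holds 160 modulation cycles, placing 40 Hz exactly on a frequency bin.
3. Apply one artifact threshold to both conditions, and note the fraction of epochs rejected. Retain equal numbers per condition so that averaging reduces noise equally.
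4. Fourier transform the epochs and average the complex spectra for each listener and condition. Then take the magnitude at 40 Hz. Taking magnitudes first would prevent noise with random phase from canceling.
5. Estimate noise from the mean power of nearby bins, such as eight on each side, and check that the response stands clearly above it.
6. Compare amplitudes with a paired test, and report the mean difference with its confidence interval. Compare noise levels and rejection rates as well.

Clear responses, similar noise and similar rejection rates support comparable recording quality. If a reliable amplitude difference remains, she can read it as an effect of the listening condition on the envelope response. She has no reason to change her modulation rate.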